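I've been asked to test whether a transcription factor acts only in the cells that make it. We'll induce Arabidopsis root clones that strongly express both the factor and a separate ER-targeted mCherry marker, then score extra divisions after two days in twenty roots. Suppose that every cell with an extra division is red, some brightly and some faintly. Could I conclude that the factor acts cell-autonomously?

I would be using a durable tag as proof of identity, two days after switching it on. If a tag can be handed over, bystanders get counted as members. I'm reminded of lymph nodes, where resident cells collect fluorescent protein from a distant tumour and pass for cancer cells.

My clone would be the donor and its neighbours the bystanders. A neighbour responding to a signal from the clone could look faintly red, and I'd file it as a clone member. The error would favour autonomy and hide the very signalling I'm testing for.

So that result wouldn't suffice. ER-targeted mCherry can also yield free mCherry that crosses plasmodesmata. I'll image thin sections through the nuclei of the faint cells, with exposure set for them, and accept only cells showing an ER network and a dark nucleus as members. Those with filled nuclei and cytoplasm go down as probable recipients. I'll confirm the borders with ER-targeted CFP induced in the same clones before interpreting any divisions.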